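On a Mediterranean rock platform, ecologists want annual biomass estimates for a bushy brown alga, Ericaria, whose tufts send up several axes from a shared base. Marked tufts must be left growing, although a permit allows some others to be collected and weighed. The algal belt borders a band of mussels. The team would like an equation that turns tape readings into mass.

The neighbouring mussels could colonise these tufts. A clean bundle approximates a cylinder, so mass scales with length times maximum circumference squared. Shells adding a fraction f to that circumference multiply the estimate by (1 + f)², with f changing yearly. Removing them breaks thread-bound branches.

Circumference 2–3 cm above the holdfast, c, reflects the number and thickness of axes, giving a noisier but repeatable substitute. Hence fit ln(mass) = a + b ln(length × c) on collected tufts, weighed clean. This reasoning is borrowed from Ascophyllum, so verify the fit and that bases stay clear.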